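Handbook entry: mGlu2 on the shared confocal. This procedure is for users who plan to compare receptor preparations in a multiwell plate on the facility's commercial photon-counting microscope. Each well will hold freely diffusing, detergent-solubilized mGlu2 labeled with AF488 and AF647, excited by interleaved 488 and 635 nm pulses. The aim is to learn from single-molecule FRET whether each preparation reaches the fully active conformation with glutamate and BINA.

Each burst arises when one receptor crosses the focus and briefly outshines the surrounding solution. Adding BINA makes that solution brighter under 488 nm light. This is unquantified experience from a homebuilt confocal, but the light comes from the sample, so assume it here too.

1. Treat wells with 1 mg/ml BSA for at least 1 hour to limit receptor adsorption.
2. Dilute receptor to 30 to 100 pM so that molecules cross singly. Use Tris-buffered salts, pH 7.4, with 0.005% LMNG, 0.0005% CHS and 0.005% GDN to keep it soluble.
3. Add 10 mM glutamate and **1 µM BINA instead of the customary 10 µM**. This step matters most, because it lets bursts clear the background while still giving full flytrap reorientation. Reserve 10 µM for Cy3B or AF546 excited at 535 nm.
4. Record the dose, since comparisons across sensors must state the difference.
5. To isolate bright, doubly labeled receptors, build each well's histogram from bursts with at least 40 photons, interphoton times up to 0.16 ms and stoichiometry of 0.3 to 0.7.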